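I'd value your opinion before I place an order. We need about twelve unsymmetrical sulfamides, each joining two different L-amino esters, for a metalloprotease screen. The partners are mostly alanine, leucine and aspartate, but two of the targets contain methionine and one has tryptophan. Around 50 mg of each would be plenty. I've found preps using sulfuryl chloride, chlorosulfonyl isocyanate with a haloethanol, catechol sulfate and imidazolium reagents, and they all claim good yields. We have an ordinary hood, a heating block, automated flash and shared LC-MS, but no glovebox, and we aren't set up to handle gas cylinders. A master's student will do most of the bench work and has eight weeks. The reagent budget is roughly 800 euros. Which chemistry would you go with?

I'd use sulfuryl chloride, which should fit your budget. The chlorosulfonyl isocyanate route needs long heating with base, which may scramble the α-centres, giving diastereomers that confound your screen.

Heat your common partners' hydrochlorides (2 M in acetonitrile) with sulfuryl chloride (3.3 equivalents), without base, at 60 °C to reflux for 24 hours. Trap the acidic gases and supervise the first run. Evaporate, stir with ether, filter and concentrate. Promptly combine 0.3 mmol portions with the second hydrochloride (1.1 equivalents) in ice-cold dichloromethane, add triethylamine (2.1 equivalents) last, and stir for 30 minutes at room temperature. Introduce methionine and tryptophan in this step, since sulfuryl chloride attacks them.

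Trial aspartate with leucine first. Epimerisation is hard to predict, so check crude and purified products for doubled NMR signals. If the screen needs free acids, order benzyl esters, since base can cyclise these compounds and tert-butyl is unlikely to survive the first step. Methionine can stall hydrogenolysis, so test that early.

Catechol sulfate is my fallback for poor couplings, with the same check. The imidazolium route usually requires methyl triflate.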